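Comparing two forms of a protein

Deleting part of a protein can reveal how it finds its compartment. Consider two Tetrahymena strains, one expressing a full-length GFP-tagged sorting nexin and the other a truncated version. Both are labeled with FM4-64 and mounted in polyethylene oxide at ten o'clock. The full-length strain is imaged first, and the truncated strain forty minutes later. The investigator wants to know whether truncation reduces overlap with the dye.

The second strain has spent forty extra minutes under its coverslip. Besides allowing further dye transport, that delay gives more cells time to form apparent multivesicular phagosomes, especially in polyethylene oxide. These concentrate FM4-64, so if they lack the tagged protein, they could mimic a targeting defect. How much they shift real scores has not been measured.

Stagger labeling and mounting so that both strains are imaged equally early, within a slide lifetime chosen from a pilot. Then screen every candidate through its depth using the dye alone. Look for bodies as large as phagosomes with small vesicles inside, as distinct from ordinary food vacuoles or the normal posterior cluster of endosomes. Apply one preset cutoff to both strains, and acquire and measure only cells with few or none. Masking the bodies is less safe, since trafficking elsewhere in those cells may be abnormal.

Finally, compare rejection rates between the strains and with untagged cells. Bodies present from the moment of mounting in just one strain may be a true phenotype and should be reported.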